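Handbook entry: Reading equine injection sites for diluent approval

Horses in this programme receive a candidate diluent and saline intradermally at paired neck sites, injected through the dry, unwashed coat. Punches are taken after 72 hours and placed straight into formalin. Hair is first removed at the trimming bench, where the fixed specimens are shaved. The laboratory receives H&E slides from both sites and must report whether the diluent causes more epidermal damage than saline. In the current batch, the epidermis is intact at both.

1. Read the preparation record. Shaving and antiseptic scrubbing of a living horse can leave microscopic ulcers and inflammation days later, compromising controls that look healthy. Here nothing was scrubbed, and the blade touched only fixed tissue, which cannot become inflamed. The standard paired reading therefore applies.

2. Accept saline as the reference. It matches the needle passage and fluid volume, and extra biopsies to measure shaving injury would serve no purpose.

3. Code the slides before grading them, because knowing the treatment can sway borderline calls.

4. Grade the epidermis, papillary dermis and reticular dermis individually, so that a change confined to one layer is not lost in an overall score.

5. Compare diluent with saline within each horse, since animals differ in their baseline cell numbers and reactivity.

6. Report the result at face value. If grading confirms intact epidermis at both sites, state that the diluent produced no detectable epidermal damage at this dose after 72 hours. That finding is informative because new ulcers would have stood out against these controls.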